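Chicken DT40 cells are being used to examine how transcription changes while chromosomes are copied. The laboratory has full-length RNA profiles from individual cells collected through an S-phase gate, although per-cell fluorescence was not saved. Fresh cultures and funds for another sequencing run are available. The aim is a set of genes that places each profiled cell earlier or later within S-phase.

Derive the genes in DT40 itself, against the fraction of the genome replicated in the same cells.

To see why, consider how Seurat's default labels arise. Each score is marker expression minus control expression, and two negative scores give G1. Independent scores centered on zero would yield a quarter G1, but coarse control matching does not guarantee that centering. In S-phase mouse embryonic stem cells scored alone, expect over half, with sparse S and G2/M calls marking early and late S. Mismatch with the human tumor markers is the suspected cause, which converting gene symbols cannot repair. Progression markers from other lines also transfer poorly.

DNA supplies a direct measure, from which the procedure follows.

1. Both measurements must describe one cell. Lyse cells from across S-phase, plus G1 controls, individually with carboxylic acid magnetic beads. The beads retain chromatin, leaving the supernatant for full-length RNA-seq.
2. Copied regions contribute twice the template. Amplify the DNA, sequence about four million reads per cell, and count them in 40–80 kb bins, widening these if coverage is sparse.
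3. Coverage also carries technical bias. Correct against the G1 controls, then call replicated bins with a two-state hidden Markov model.
4. Copied bins accumulate, so progress is 100 × replicated bins / analyzed bins. Exclude sex chromosomes, abnormal chromosomes and blacklisted regions. Keep cells at 10–90%, because the extremes look alike.
5. Useful genes vary with progress. Fit log expression against it with a generalized additive model, keeping genes at a false discovery rate of 0.01–0.05 with TPM of at least 1 in at least 20% of cells.
6. Build a diffusion map from those genes and check that it follows replication. Confirm it in your existing profiles, where PLK1 should rise along the trajectory.

The evidence is limited to mouse and human lines, so check default labels against your own DNA measurements. The resulting markers are only for ordering within S-phase.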